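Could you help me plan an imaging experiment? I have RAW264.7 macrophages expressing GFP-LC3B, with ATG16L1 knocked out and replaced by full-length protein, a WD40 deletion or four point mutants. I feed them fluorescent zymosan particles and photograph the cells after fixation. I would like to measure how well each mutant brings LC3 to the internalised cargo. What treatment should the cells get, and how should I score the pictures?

Use a standard uptake assay in ordinary medium, with no inhibitor.

Extra treatment is needed when cargo meets LC3 too briefly to show up in fixed cells. That is the likely problem with internalised IL-10RB, for which bafilomycin A1 pretreatment uncovers WD40-dependent overlap. Your cargo, however, is zymosan. It triggers LC3-associated phagocytosis, in which LC3 is attached to the phagosome membrane and forms a readily visible ring. The process is known to depend on the V-ATPase, so bafilomycin would suppress the very signal you want.

1. Plate all six lines at equal density and confirm that their GFP-LC3B and ATG16L1 levels are comparable, since unequal expression can mimic a defect.
2. Add the same dose of zymosan to each, aiming for a few particles per cell. Spin the plate briefly to synchronise contact, then incubate at 37°C.
3. Begin with the full-length and deletion lines, sampling at about 30, 60 and 90 minutes. Choose an early point at which rings are clear in the former and scarce in the latter.
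4. Run the whole panel at that time. Wash off loose particles, fix, and image with identical settings. If you stain LC3 with an antibody, five minutes in 100% methanol at −20°C is suitable.
5. Use z-stacks to exclude particles stuck to the outside. With the sample names hidden, divide LC3-ringed phagosomes by all phagosomes in each cell. Count continuous rings, and ignore stray neighbouring dots.
6. Record phagosomes per cell as well, so that poor uptake is not mistaken for poor recruitment.
7. Repeat on separate days and calculate (mutant − deletion)/(full-length − deletion) for each run. A value near one indicates normal recruitment, and a value near zero indicates loss of function.

If the controls look alike, check the particle preparation and the time point before interpreting any mutant.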